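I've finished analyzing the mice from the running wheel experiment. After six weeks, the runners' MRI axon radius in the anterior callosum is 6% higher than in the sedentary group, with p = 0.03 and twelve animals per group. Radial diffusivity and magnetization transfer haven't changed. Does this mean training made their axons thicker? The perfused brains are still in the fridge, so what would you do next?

Possibly, but the MRI alone doesn't establish it, and I'd go to electron microscopy on those brains next. The MRI radius is heavily weighted toward the largest axons, so a 6% rise could reflect a few more large fibers, general thickening, or changes in beading or glial processes. Unchanged radial diffusivity and magnetization transfer don't contradict it, since neither is specific to caliber. With p = 0.03, the confidence interval is roughly 1 to 11%, and the evidence is weaker if this was one of several regions tested.

I'd proceed in this order:

- Check the fixative today. If it was paraformaldehyde alone, cut the brains at the midline and postfix callosal pieces about 1 mm thick from one half in 2.5% glutaraldehyde. Have your EM facility check preservation in one or two before processing the rest.

- Recheck the MRI for group differences in SNR, temperature, scan order and partial volume, plus fixation time if you scanned ex vivo. See whether one animal drives the result. If you have two densely sampled high-b shells with good SNR, compare radii from the spherical mean and spherical variance. They should agree for a single axonal compartment, so a wider gap in runners would hint at a non-axonal change. A rise in both doesn't exclude glia, whose processes can inflate both.

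- Section the anterior callosum sagittally to cut the fibers across, ideally in all 24 mice, and keep the splenium for comparison. Measure inner radius and g-ratio blind to group, using montages with several thousand axons per animal to capture the rare large ones.

- Compare the median, upper tail and MRI-equivalent radius, which is the fourth root of the sixth moment divided by the second. Treat each mouse as one observation.

- Stain the other half for Iba1, GFAP and an oligodendrocyte marker such as CC1 to look for a glial explanation.

A shift in the whole distribution would support thicker axons, while a heavier tail would point to a change in a subset. If neither appears, glial change or chance becomes more likely, although histology can also miss an effect this small. Should preservation be too poor for EM, confocal imaging of neurofilament labeling gives a rougher comparison of the largest axons. For now, report a higher MRI effective radius in runners.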